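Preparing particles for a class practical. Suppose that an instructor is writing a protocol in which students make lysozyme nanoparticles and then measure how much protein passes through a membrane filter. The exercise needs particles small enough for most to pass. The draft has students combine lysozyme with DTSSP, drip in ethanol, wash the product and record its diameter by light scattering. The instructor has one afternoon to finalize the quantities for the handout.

The order of addition should be settled first. Although early crosslinking seems likely to arrest growth, DTSSP present during desolvation can make protein particles larger. For lysozyme, a short pilot is needed to find out. Prepare aliquots with no, little and much DTSSP. After desolvation, pellet the first, redisperse it in buffer and crosslink it there. Sonicate all three equally, and compare diameters and protein recovery. If the first is smallest and enough survives for the filtration exercise, write the handout in that order: desolvate, pellet, redisperse, then crosslink.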